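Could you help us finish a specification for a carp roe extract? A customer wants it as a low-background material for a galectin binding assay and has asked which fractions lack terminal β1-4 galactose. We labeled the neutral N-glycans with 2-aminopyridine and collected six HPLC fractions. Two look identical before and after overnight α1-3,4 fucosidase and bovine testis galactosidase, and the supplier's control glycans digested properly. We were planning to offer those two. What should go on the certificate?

Before certifying anything, challenge your galactosidase with a known glycan in which galactose is linked β1-4 to another galactose. Ordinary controls only test galactose on GlcNAc. In zebrafish eggs, an extra galactose capping Lewis x resists bovine testis galactosidase and shields the neighboring fucose from α1-3,4 fucosidase, so a galactose-terminated glycan can pass through your whole treatment unchanged. I cannot say whether your carp material has this cap, but the following work will check.

1. Look for a β1-4-specific enzyme that passes that challenge. The one from *Streptococcus pneumoniae* is a candidate, though its success should not be assumed.
2. Assign every peak in both fractions by LC-MS, using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
3. Subtract three core mannoses and one galactose per antenna from each hexose count. A remainder suggests capping, although additional mannose or different branching can produce one too. Bear in mind that free egg glycans often have a single core GlcNAc when you count antennae.
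4. Digest with the β1-4-specific enzyme, keeping a matched aliquot with inactivated enzyme. Give resistant material fucosidase and then galactosidase. Dropping 146 Da and then 162 Da points to uncapped Lewis x.
5. Fragment anything left, including partial products. An antenna ion of Hex2HexNAc1dHex1 favors a cap but leaves the linkage open.
6. Confirm candidates with the validated galactosidase, then fucosidase, then galactosidase once more, expecting 162, 146, and 162 Da per capped antenna. If no enzyme qualifies, turn to authentic standards or methylation analysis with NMR.

The certificate can say "absent" only if composition, structural analysis, or digests proven on both capped and fucosylated antennae rule out the residue in every peak of that fraction. Write "present" where you have linkage evidence. On today's data, both fractions are "resistant, unresolved."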